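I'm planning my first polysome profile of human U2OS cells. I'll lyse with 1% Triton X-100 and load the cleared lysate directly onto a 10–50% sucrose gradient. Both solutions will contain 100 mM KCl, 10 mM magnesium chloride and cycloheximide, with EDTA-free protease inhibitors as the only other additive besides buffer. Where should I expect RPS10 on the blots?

You are relying on a bound protein to report a particle's position after extraction and separation. That can mislead when processing undoes the forces holding the protein in place, because the two then travel apart.

For ribosomes, the known trigger is magnesium withdrawal, which relaxes rRNA folding. Adding 30 mM EDTA to human lysate appears to send essentially all RPS10 to the top of a gradient, along with some RPLP0, so those subunits must be located by rRNA. Your ribosomes, however, stay in 10 mM magnesium throughout, with no EDTA to take it away.

Under these conditions RPS10 is a suitable marker. Expect it in the 40S peak, the 80S peak and across the polysomes, with little in the 60S region. Run the gradient as planned, and line up your blots with the absorbance trace as usual.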